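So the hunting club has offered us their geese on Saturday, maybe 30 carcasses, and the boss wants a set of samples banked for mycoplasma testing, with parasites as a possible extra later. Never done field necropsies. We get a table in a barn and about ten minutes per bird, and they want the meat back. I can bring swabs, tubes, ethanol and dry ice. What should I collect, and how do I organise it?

Prioritise cloacal and genital samples, since that is where goose mycoplasmas mostly live, and add an airway swab. Bring a helper to label and record, and prepare one numbered bag of cryotubes per bird. Ask the hunters to keep the birds cool and ungutted.

Work in this order, leaving the gut until last:

- Tag the bird and record species, age, sex, time shot and any gut damage (one minute).
- Take separate tracheal and cloacal swabs, rubbing the mucosa, in duplicate. In males, evert and swab the phallus (three minutes).
- Open the abdomen behind the breastbone, sparing the breast meat. Swab the air sacs and take pea-sized pieces of oviduct or testis, plus any lesions, into separate tubes (three minutes).
- For parasites, put a small piece of liver into about ten volumes of 95% ethanol, then bag the gizzard and intestines, including caeca, for freezing (two minutes).
- Change gloves and blade, and clean up (one minute). Rotate instrument sets through a wash, 10% household bleach and a water rinse, because ethanol alone does not remove DNA.

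Use synthetic swabs, snap them into dry tubes, and put swabs and reproductive tissues straight on dry ice, then store at −80 °C. That suits PCR. If culture is wanted, get mycoplasma transport medium beforehand for the duplicates. Wave a blank swab over the table every ten birds as a control.

Thirty birds means five hours, so allow roughly 10 to 15 kg of dry ice, in a vented box with ventilation in both barn and car. If you fall behind, keep the swabs and drop the dissection. Practising on one bird beforehand helps enormously, as does labelling in pencil, which survives ethanol.

Wild geese can carry avian influenza, so check local restrictions, wear gloves, eye protection and an FFP3 or N95 mask, and stay away from poultry afterwards. Keep chemicals off the meat, and set aside any visibly diseased bird.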